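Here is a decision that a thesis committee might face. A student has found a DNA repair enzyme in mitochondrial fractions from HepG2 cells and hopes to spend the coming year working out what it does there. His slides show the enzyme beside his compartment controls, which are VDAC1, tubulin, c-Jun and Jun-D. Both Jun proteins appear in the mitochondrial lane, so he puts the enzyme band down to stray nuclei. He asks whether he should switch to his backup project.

Both of his nuclear controls are proteins that HepG2 mitochondria contain anyway. Their agreement therefore proves nothing about stray nuclei, and he could be abandoning a sound project. Have him blot those fractions, equally loaded, for histone H3, a structural nuclear marker. Clear H3 among the mitochondria means he must clean up and look again. If H3 is strong in nuclei but missing from mitochondria on a long exposure, his reason for quitting disappears. He should then test the enzyme's location independently, for example by immunogold labeling with a secondary-only control.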